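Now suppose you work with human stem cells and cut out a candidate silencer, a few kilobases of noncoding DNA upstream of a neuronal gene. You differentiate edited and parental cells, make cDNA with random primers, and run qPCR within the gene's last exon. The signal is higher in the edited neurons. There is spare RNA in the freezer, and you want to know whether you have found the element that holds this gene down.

Sequence that spare RNA with a stranded protocol, and look across the entire neighborhood in both lines. Your qPCR reports any RNA containing the amplicon, whichever promoter or strand it came from. If the piece you removed was where some unannotated transcript stopped, polymerase may now carry on through your gene. You get more signal with the gene's promoter no busier than before.

So plot unique reads, keep the strands apart, and magnify the low signal between genes. In parental neurons, look for anything that starts in retained DNA and finishes in the piece you cut. Then follow it in the edited neurons. Does it get all the way to your gene?

Next, test counts in retained windows on each side of the cut. Convert them to reads per kilobase per million mapped reads, and ask whether there is enough extended RNA to account for the rise. Use long reads to show that it is one molecule.

We don't know how common this is. If you see it, the silencer claim stays open, and putting back a terminator tests the cause.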